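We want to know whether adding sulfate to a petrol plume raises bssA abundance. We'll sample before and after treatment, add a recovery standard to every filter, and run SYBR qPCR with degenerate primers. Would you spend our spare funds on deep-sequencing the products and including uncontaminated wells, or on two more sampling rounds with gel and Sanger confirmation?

Most people would first ask about uneven extraction, but your recovery standard will track that. My concern is that one signal can pool several products, and sorting by size leaves those of equal length looking like a single species. Small-RNA researchers meet this with the virus LCMV, where fragments probably derived from messenger RNAs fall in the same length range as antiviral RNAs and pad their count.

For you, the padding would be unrelated genes that the degenerate primers amplify. If sulfate favours organisms carrying them, the SYBR count could rise with no gain in bssA, however often you sampled.

Choose the deep sequencing. A correct band and matching Sanger read are possible even when most distinct sequences can't be assigned to bssA, so assume your counts could be too high. Sequence high, low and uncontaminated samples from before and after treatment, and identify the reads in a general database. Weight each count by its target share as a sensitivity test, and report an increase only if it persists and clears the uncontaminated background.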